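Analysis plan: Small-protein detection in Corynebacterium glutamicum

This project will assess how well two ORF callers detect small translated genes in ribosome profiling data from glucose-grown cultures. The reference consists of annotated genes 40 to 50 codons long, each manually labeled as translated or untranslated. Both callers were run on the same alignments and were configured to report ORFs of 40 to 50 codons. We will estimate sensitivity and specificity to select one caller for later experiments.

A reference gene will count as detected when a prediction shares its replicon, strand and stop codon.

This rule can overstate recovery when a caller reports short fragments nested in much longer bacterial genes, as Ribo-TISH often does. Those fragments retain the gene's stop, so scoring then needs substantial reciprocal overlap, conventionally 70%. Here, however, every gene and every prediction is between 40 and 50 codons long. Even the most unequal pair sharing a stop overlaps by 40 of 50 codons, or 80%. Adding a 70% requirement could not remove any match, so we will use stop matching alone.

For each caller, sensitivity will be the proportion of translated reference genes with at least one match. Specificity will be the proportion of untranslated reference genes with none. Predictions at unlabeled loci will remain unscored because their status is unknown. We will weigh both measures when selecting the caller, and we will make no claims about exact initiation sites or about genes outside this size range.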